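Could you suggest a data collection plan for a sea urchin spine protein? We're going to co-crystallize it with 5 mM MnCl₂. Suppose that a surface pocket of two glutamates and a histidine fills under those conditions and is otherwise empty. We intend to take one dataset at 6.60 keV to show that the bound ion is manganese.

A site filled this way can hold zinc that nobody added, which your dataset would not exclude. First record an X-ray fluorescence spectrum at about 12 keV. If manganese is the only metal, confirm it as planned. If zinc appears, collect anomalous data from one crystal at 9.60 and 9.70 keV, and at 6.50 and 6.60 keV for manganese. Bracket any other detected metal's edge too. Compare the pocket's peaks using identical phases and resolution and a common scale. Assign one metal if only its edge gives a jump, and report a mixture if several do.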